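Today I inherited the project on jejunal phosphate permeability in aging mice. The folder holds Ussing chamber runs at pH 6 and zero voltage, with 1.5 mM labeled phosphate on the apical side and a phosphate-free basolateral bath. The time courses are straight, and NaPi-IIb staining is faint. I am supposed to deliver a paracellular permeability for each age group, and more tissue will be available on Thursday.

My first instinct is to divide by 1.5 mM, since that is about thirty times the carrier's Km. But saturation only tells me that the carrier has reached its ceiling. Diffusion could lie below that ceiling, however faint the staining. Steady active transport also gives straight lines under a clamp.

What I need is the opposite direction. On Thursday I will pair adjacent pieces from each mouse, running one as before for Jab. The other gets 1.5 mM phosphate and tracer basolaterally, with no apical phosphate, for Jba. At zero voltage, diffusion should make them equal, so I will put a confidence interval on Jab/Jba for each age.

If absorption is larger, I will take Jab − Jba as active flux and use P ≈ Jba/C, with C = 1,500 nmol/cm³. Otherwise I could mistake an aging carrier for tightening junctions. Secretion or crushed edges could still inflate P.

Evidence on the active share is too thin to borrow a correction factor, so the old runs remain apparent total permeabilities.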